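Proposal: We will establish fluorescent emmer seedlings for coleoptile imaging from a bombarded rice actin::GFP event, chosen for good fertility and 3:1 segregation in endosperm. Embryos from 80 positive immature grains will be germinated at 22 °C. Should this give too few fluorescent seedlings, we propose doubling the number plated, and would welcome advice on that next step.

Review: Your fallback repeats an indirect selection. Where the tissue inspected differs from the tissue used, both may carry a gene that only one expresses, and a larger sample preserves the proportion of failures. Your endosperm screen could thus keep delivering dark coleoptiles while you blamed bad luck.

In bombarded emmer, endosperm overstates seedling expression by around a tenth, even with a constitutive promoter, for reasons that are uncertain. Some events express in no embryos at all, and a 3:1 endosperm ratio doesn't establish agreement.

Please replace the fallback with a test of several independent events. Score each endosperm alongside its own seedling, dark grains included, and use PCR on dark seedlings to separate silent carriers from plants without the insert. Scale up only events in which positive endosperms reliably give positive seedlings, and make the final choice on coleoptile fluorescence.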